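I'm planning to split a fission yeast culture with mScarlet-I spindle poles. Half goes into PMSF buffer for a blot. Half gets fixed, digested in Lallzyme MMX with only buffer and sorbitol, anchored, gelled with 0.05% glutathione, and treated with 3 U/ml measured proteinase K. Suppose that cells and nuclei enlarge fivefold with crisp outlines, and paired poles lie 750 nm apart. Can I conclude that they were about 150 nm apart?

Best answer: An inhibitor in the same plan as a bare-minimum digestion is worth tracing, because a light treatment may rely on another reagent's side activity to get the whole job done. In this method, Lallzyme's weak protease seems to supplement proteinase K. Blocking it leaves cells underexpanded, so dividing by five would understate distances.

For that to happen, the inhibitor has to be in the cells headed for the gel. Your PMSF goes only to the blot. The imaging half receives both digestions intact, under conditions where the method works, and matching cell and nuclear enlargement with sharp borders is the standard evidence that it has.

So yes, divide by five as usual and report about 150 nm, along with the spread among pole pairs.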